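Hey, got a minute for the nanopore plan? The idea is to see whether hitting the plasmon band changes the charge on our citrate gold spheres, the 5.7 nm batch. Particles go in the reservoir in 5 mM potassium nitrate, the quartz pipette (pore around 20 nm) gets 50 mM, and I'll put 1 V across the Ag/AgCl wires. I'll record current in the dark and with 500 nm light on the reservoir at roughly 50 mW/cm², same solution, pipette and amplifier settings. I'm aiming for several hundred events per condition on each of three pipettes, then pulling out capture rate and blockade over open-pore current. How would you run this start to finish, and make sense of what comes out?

Resistive pulse sizing grew up on cells and insulating beads in strong salt, where particles pass slowly enough to resolve and blockade reflects displaced volume. Your spheres are small, fast and surrounded by a double layer roughly 4 nm thick at 5 mM. That helps make the signal sensitive to charge, because their counterions contribute to the current, but it means blockade has no simple conversion to charge. You may also miss the fastest passages, so first establish that events clear the noise and aren't all pinned at the filter's rise time.

I'd also consider whether light changes the apparatus, but that should be minor. Quartz and nitrate barely absorb at 500 nm, and millivolt photopotentials on Ag/AgCl are tiny against 1 V. Each particle warms by far less than a millikelvin. Bulk warming of a degree or so would shift conductivity and capture by a few percent, largely cancelling in fractional blockade. It could explain a marginal rate change, but hardly a large one.

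I'd go ahead. Shade the wires, monitor reservoir temperature and record particle-free blanks in dark and light. Add particles, start with the pipette interior positive and confirm the capture polarity, since electro-osmosis opposes electrophoresis. Once the salt gradient and baseline settle, alternate dark and light blocks of a few minutes with fixed detection thresholds. Compare rate, fractional blockade and dwell time within each pipette, and take absorbance spectra before and after to check for aggregation.

A reproducible shift absent from the blank baseline, and larger than warming allows, can reasonably be assigned to the particles. With electrophoretic capture, a higher rate suggests more negative effective charge and a lower rate suggests less, provided event detectability is similar. Deeper, longer events with a red-shifted spectrum suggest clustering instead. No shift means any charge change was too small or short-lived to detect.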